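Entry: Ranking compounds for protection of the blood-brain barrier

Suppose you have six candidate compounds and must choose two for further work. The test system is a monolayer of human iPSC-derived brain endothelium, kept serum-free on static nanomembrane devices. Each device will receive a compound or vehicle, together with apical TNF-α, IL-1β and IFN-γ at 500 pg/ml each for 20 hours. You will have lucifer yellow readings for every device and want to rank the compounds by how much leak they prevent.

Likely problem: The challenge is far stronger than barrier breakdown requires. In this model, 10 pg/ml of each cytokine activates the cells and makes some layers leak. At 25 pg/ml, permeability roughly triples and most barriers are disrupted. At 50 to 100 pg/ml, cells are noticeably lost, although that loss has not been quantified. A compound that strengthens junctions could look useless when dye is passing through places with no cells.

Procedure: The dose pattern is established for one stem cell line, so locate it in yours before using any compound.

1. Prepare devices at 0, 1, 10, 25, 50, 100 and the planned 500 pg/ml per cytokine. Use the screening medium and the 20-hour exposure, and always dose apically.
2. Examine each living monolayer by phase contrast before adding dye. Report those too damaged to assay, because dropping them makes a treatment look gentler than it is.
3. Measure lucifer yellow passage over one hour, even where the layer looks perfect. Include coated devices without cells.
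4. Obtain endothelial permeability, Pe, from 1/Pe = 1/Ps − 1/Pm. Ps is the permeability of the whole system, and Pm is that of the cell-free blank. Dual-scale membranes with 3-μm pores pass fluid too freely for this blank, so report Ps if you use them.
5. Compare each dose with unstimulated devices. Provided those controls meet the limit, treat Pe up to 0.6 × 10⁻³ cm/min as tight.
6. Verify activation by staining ICAM-1 and normalizing to controls from the same experiment.

Keep the inspection and the count of damaged devices in the screen itself. Otherwise, a poor compound could rank well because its worst devices were never measured.

Resolution: Adopt 25 pg/ml each as the starting challenge. Lower it if cells are lost, and raise it only if the layers stay tight and leave you no leak to prevent. Rank the compounds at the dose that opens the barrier while keeping the membrane covered.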